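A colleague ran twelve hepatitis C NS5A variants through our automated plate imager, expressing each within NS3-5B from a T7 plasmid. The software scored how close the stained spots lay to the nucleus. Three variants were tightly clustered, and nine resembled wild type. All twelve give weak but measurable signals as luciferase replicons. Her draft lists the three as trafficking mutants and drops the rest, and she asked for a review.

The screen is worth keeping, but neither group is settled. Clustering from a plasmid shows that the change can occur without replication, yet some NS5A mutants that do this look normal in replicons. The other nine show only no detectable difference in this expression system.

She should image all twelve as replicons. Because they replicate poorly, the essential addition is a set of equally impaired mutants from a functionally separate region, preferably two for each level of impairment. To match them, she should divide luciferase at imaging by its four-hour value, express that relative to the wild-type ratio, and confirm similar losses of viral protein.

Each plate should also carry wild type and a polymerase-dead background control. At 72 to 96 hours, she can measure each spot's shortest distance to the nuclear outline in randomly chosen positive cells and summarize per cell. A shift absent from the matched controls is not explained by low replication alone, whereas a shared shift leaves specificity unproven. Labs have had mixed results, so she should check each call in independent experiments.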